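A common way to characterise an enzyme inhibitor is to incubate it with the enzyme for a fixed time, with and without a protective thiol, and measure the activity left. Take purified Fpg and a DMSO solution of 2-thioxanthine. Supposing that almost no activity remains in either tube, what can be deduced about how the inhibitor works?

Start from the chemistry. A disulfide in the stock oxidises Fpg's zinc finger, so zinc released per enzyme follows Z(t) = A(1 − exp(−kt)), with amplitude A and rate constant k. The susceptible enzyme still intact is the fraction exp(−kt).

A thiol that slows the reaction by a factor p changes this to exp(−kt/p). At 10 mM compound with equimolar thiol, p is only about 1.5 to 2. Taking kt = 8 and p = 2 leaves under 2% intact in both tubes. Oxidation therefore produces the very endpoint that seems to exclude it.

Recovering p requires time courses. Follow zinc with the indicator PAR at 500 nm, calibrate with zinc sulfate, include solvent and thiol-only controls, and calculate p = k(without thiol)/k(with thiol).

Rates do not identify the cause, so remove the oxidant too. Add 1 mM TCEP to 0.2 mM compound before the enzyme, and compare activity with compound-only, TCEP-only and solvent reactions. Then examine the stock by LC-MS. Expect TCEP to prevent most inhibition and the stock to contain disulfide, and on that evidence attribute the zinc loss to oxidation.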